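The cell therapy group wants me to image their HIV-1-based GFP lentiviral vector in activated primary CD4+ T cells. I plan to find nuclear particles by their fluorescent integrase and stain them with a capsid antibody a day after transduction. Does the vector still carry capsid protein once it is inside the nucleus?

A blank stain could fool me. With pseudotyped, integration-defective HIV-1, these cells keep nuclear capsid hidden from antibodies unless they get both PF74 and methanol. One alone is enough in HeLa-derived cells. That double requirement is unproven for vectors, but it's my starting point: 15 µM PF74 for 2 hours after nuclear entry, fixation, then 10 minutes in ice-cold methanol. Since PF74 can disturb location, capsid integrity and DNA exposure, those readouts get drug-free wells. I'll run the combination, validating it against untreated and singly treated cells and comparing spot counts with DMSO.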